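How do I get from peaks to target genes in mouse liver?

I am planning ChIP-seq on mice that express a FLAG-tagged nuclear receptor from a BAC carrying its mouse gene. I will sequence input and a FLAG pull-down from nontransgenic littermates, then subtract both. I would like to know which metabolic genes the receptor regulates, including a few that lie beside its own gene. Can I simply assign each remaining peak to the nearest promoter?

Those neighboring genes may be on your BAC, and reads from the BAC will align to their native positions. In flies expressing Atf3::GFP this way, about a quarter of all calls fall in the clone's source interval, even with both of your subtractions. Whether mouse liver behaves similarly is unknown, so count before you annotate.

Look up both ends of the clone. The expected number of peaks between them is N × L/G, with N your total peaks, L the clone length and G the mappable genome size. Compare the actual count with this and with equally long windows on either side, because real sites cluster too.

If the interval is unremarkable, flag it and annotate everything. If it stands out, set its peaks aside and restore only those with further support, such as the receptor's motif. Learn that motif from peaks elsewhere, and check how often random peak-sized windows in the interval match it. Report what you dropped and kept, and call a neighbor a target only after native-antibody ChIP-qPCR confirms binding in nontransgenic liver.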